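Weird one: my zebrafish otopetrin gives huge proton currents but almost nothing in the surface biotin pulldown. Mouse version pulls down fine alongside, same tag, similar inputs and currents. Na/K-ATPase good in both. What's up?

My best bet is that the zebrafish protein has few accessible extracellular lysines, assuming you're using an NHS biotin reagent. The currents show it reaches the surface, and your controls show the pulldown works. Otopetrins have mostly short external loops, so a few lysine differences could matter a lot.

Map both orthologs' external lysines onto the zebrafish Otop1 structure or AlphaFold models. Even a conserved lysine may label poorly if it is buried, close to the membrane or salt-bridged. Then blot the input, unbound fraction and eluate, including the top of the gel.

- If it stays unbound, poor labeling is likely. Try two rounds of fresh 1 mg/ml reagent at pH 8.5 to 9. If there are no exposed lysines, use mild periodate and aminooxy-biotin, provided the protein is glycosylated. Adding a lysine where the mouse has an exposed one is the most direct test.
- If it leaves the lysate but never appears at the right size, suspect aggregation or poor elution. Skip boiling and, with a disulfide-linked biotin, elute in SDS buffer with 100 mM DTT at 37°C for 30 minutes. This is worth trying anyway, since depletion of a small surface pool is hard to see.

Failing those, use your existing tag to quantify confocal colocalization with a plasma membrane marker such as EGFP-CAAX, alongside an ER-retained control. Confirm by plasma membrane isolation, probing for ER contamination. Or put an HA tag in an external loop, confirm the currents survive, and stain unpermeabilized cells. Meanwhile, don't interpret the pulldown difference as a trafficking difference.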